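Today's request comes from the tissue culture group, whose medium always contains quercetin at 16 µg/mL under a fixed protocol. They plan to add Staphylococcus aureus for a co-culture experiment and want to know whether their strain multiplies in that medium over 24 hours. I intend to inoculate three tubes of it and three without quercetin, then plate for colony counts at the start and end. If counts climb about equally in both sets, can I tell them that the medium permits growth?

Quercetin at a single dose makes me stop and think about what I'm claiming. In S. aureus broth tests, it inhibits within a narrow band, as do kaempferol and galangin, and the cultures turn cloudy again at two to four times the minimum inhibitory concentration. Labs get differing results, so anyone wanting to call quercetin inactive has to check a whole dilution series on their own strain. The mistake lies in letting one concentration speak for those below it.

But this recipe is fixed at 16 µg/mL, and my answer concerns that medium alone. Inhibition at some other dose would change nothing for the group, whatever produced it. I'm also counting colonies, so particles of compound can't pass for bacteria. And if some quercetin comes out of solution, that is simply how their medium behaves, which is what they asked me to measure.

The plan answers the question as it stands. I'll run the six tubes, and if counts rise comparably, I'll report that their medium supports growth of this strain over 24 hours.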